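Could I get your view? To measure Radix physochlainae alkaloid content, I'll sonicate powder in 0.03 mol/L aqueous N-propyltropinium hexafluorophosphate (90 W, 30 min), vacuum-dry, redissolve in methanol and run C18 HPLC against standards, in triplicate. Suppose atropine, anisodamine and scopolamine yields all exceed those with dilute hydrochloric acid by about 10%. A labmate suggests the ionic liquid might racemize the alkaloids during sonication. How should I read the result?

I picture an alkaloid molecule leaving the powdered root. It spends half an hour, mostly protonated, in water containing a dilute salt, probably near neutral or slightly acidic and warming somewhat under sonication. To racemize, it must lose the proton next to the ester carbonyl in its tropic acid portion, which is favoured by alkali and heat. The quaternary tropinium cation and hexafluorophosphate offer no useful base, so I expect little racemization.

Even if the molecule did invert, it would next meet an achiral C18 column, where enantiomers have the same retention and detector response. Hyoscyamine and its racemate, atropine, are counted together, as are the two forms of scopolamine. Anisodamine could form a diastereomer, but that would leave its peak unchanged or split it. None of this creates 10% more material.

I also wonder whether the ester survives the drying step. Hydrolysis should be slight in the ionic liquid at modest temperature and would reduce its apparent advantage. In the comparator, hydrochloric acid concentrates as water leaves, so prolonged hot drying could cause losses. However, losing about a tenth of all three alkaloids seems unlikely under gentle vacuum drying, and the comparison would still describe what each procedure recovers.

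Finally, the molecule enters methanol along with some nonvolatile ionic liquid. Hexafluorophosphate can shift the retention of protonated amines, but a small injection is quickly diluted, and the salt absorbs little UV. An equal false gain under three separate peaks is improbable.

I would read the result as about 10% better recovery of these three alkaloids than with the dilute acid procedure under the conditions tested. Racemization cannot explain the gain. I would report the contents without assigning stereochemistry, noting that atropine includes hyoscyamine, and would need chiral analysis only to make a claim about optical purity or pharmacological potency.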